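Anyone encasing proteins in silica for dry storage might assume that the standard Tris buffer suits them all. It suits basic proteins, but acidic ones can yield almost no powder, probably because they attract silica poorly. Glycine buffer can rescue them. An apparently hopeless candidate may just need another recipe.

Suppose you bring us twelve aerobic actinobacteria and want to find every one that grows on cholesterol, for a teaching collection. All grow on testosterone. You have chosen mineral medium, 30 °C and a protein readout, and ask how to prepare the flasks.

Different strains will all need cholesterol delivered somehow, and any single preparation favours the candidates it happens to suit. Delivery here corresponds to the buffer, and a barren flask to the empty filter: you could discard a capable strain. Protein charge offers a rough guide to the buffer, but we have no comparable guide.

The solubilizer needed depends on both strain and steroid, for unknown reasons. Neither solubility nor growth on testosterone predicts it. We recommend testing 0.5–1 mM cholesterol alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, since the carriers are not interchangeable. Confirm tolerance on a known substrate, and match each condition with steroid-free and uninoculated controls. Keep any strain that reproducibly shows net growth and cholesterol removal in even one condition.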